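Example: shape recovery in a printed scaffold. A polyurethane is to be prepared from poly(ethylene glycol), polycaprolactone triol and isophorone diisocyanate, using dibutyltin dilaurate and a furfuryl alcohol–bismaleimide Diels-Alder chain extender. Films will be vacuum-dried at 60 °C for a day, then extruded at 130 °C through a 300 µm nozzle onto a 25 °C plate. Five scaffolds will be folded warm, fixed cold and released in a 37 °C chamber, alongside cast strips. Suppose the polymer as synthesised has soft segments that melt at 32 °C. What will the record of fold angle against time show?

I need two things for recovery: a network that remembers the printed shape and crystals that hold the fold. The triol supplies branch points, the Diels-Alder adducts complete the network, and the soft segments supply the crystals. Drying at 60 °C removes solvent and favours adduct formation, so I expect a well-connected starting film.

At 130 °C, some adducts open, which lets the material flow. Could the memory be lost here? The freed furan and maleimide groups stay in the filament, and a short residence at that temperature should consume few through side reactions. They recombine during cooling and over the following hours to days. A scaffold folded straight off the plate could creep and keep some bend, but losing most of its recovery would require the chains to relax during a brief warm fold. Surviving and re-formed adducts, helped by urethane hydrogen bonds, make that unlikely for a print that has set. The cast strips would expose any shortfall.

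Next I follow the stored strain. Folding just above the melting range is far too cool to open many adducts, and chilling locks the strain in by crystallisation. Could printing raise the melting point beyond 37 °C? That needs a rise of over five degrees, yet the segment lengths and composition are unchanged. A small shift is plausible, but cold fixing favours thin crystals, and absorbed moisture lowers their melting point. At most I would expect a slow tail from the last crystals to melt.

I therefore expect a short lag as the scaffold warms, rapid unfolding as it passes about 32 °C, and a plateau near the original printed angle, perhaps with a small residual bend. In air, that should take roughly tens of seconds to a few minutes, depending on thickness and airflow. The cast strips should show a similar curve.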